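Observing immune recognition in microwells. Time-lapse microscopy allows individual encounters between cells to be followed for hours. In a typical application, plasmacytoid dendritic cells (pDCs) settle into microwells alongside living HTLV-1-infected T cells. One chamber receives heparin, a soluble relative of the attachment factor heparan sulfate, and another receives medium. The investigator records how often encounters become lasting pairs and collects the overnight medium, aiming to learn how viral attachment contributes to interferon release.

Anticipate more pairing and more interferon with heparin. Although it can compete for free virions, matrix-embedded virus is probably sheltered, and the polymer may join that matrix to the pDC. Support for this is sparse, so examine several concentrations.

Keeping donor, infected line and loading ratio constant, score pairs at 4–5 hours and assay interferon at 20–24 hours. Also stimulate pDCs alone with a TLR7 agonist, with and without heparin. Increased pairing and secretion with unchanged agonist responses point to adhesion. Transmission need not follow and requires its own assay.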